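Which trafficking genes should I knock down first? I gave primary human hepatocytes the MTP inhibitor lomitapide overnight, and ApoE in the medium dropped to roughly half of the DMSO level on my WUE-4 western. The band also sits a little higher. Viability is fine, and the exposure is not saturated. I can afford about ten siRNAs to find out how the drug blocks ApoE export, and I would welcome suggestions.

A gene list chosen now could send you after an export block that does not exist. MTP inhibition can make primary hepatocytes release more heavily sialylated ApoE, which runs higher and gives a weaker WUE-4 signal, even on a denaturing gel. Your cells may be releasing as much protein as before.

Settle that before ordering. Take two equal portions of each medium, DMSO included. Give one broad-specificity neuraminidase and the other only buffer, leave both at 37°C for an hour, and then add SDS sample buffer. Blot them side by side within the linear range. The raised band should drop, and a longer digest should make it no brighter.

Total the ApoE bands in each lane, then divide digested lomitapide by digested DMSO. If that ratio returns to about one while the buffer-only ratio stays near a half, detection explains your drop. If a deficit remains, confirm it independently and consider reuptake and degradation before choosing export genes. The evidence behind this effect is limited, so let your own paired lanes decide.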